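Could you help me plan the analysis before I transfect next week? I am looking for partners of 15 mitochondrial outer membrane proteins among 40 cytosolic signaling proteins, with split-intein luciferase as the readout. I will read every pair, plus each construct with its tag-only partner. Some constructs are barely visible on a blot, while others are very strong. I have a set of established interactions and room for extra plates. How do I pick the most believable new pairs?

Pairs that do not bind still produce light, and that light can climb much less than tenfold when the product of their tag-only signals climbs tenfold. Raw readings will favor your strong constructs, but dividing by that product can favor your faint ones and leave the ranking little better. Your extra plates are best spent finding out how background really scales.

1. Make about 80 pairings that you have no reason to think interact, plus some extras to hold back. Include faint, middling and strong constructs so that they cover your candidates' whole range. Bring in unrelated proteins wherever yours share a pathway.
2. Run them together with the candidates, your established interactions and every tag-only control.
3. Call the pair reading S and the two tag-only readings B and P. Using just the 80 negatives, fit log10 S = α + β·log10(B × P). Don't borrow someone else's slope, and leave your candidates out, or their binding may be counted as background.
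4. Give every pair the score log10 S − α − β·log10(B × P), and sort with the largest first. A pair on the line gets zero, and a pair ten times brighter gets one.
5. Shortlist anything that beats 95% of the negatives. About one nonbinder in twenty will also pass, so plan to confirm your hits.
6. Plot the negatives' scores against log10(B × P). You want a tight, flat band with no bend, especially for the held-back pairs, which the fit cannot force flat. Mark any candidates lying beyond the negatives' range.
7. See how well raw, divided and fitted scores recover your established interactions, using ROC area and sensitivity at a strict cutoff. This approach has had little testing across setups, so your own comparison matters. If β comes out near one, division will do about as well.

Finally, don't write off a favorite pair that scores poorly. Real interactions are often missed, and moving a tag may recover some.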